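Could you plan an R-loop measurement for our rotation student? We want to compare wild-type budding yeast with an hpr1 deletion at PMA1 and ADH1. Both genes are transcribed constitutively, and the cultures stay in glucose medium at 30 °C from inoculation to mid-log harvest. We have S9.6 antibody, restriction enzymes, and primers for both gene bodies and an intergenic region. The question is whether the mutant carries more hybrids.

Ordinary DRIP suits this job. It can miss hybrids at genes switched on within minutes, probably because they do not survive extraction, and that situation calls for crosslinked ChIP of tagged RNase H1. Your genes are transcribed continuously in steady growth, so go ahead with S9.6.

1. Grow at least three independent cultures per strain to OD600 0.5. Harvest 50 mL of each and wash cold.
2. Make spheroplasts with Zymolyase in sorbitol buffer, then lyse with SDS and proteinase K. Extract gently with phenol-chloroform, precipitate with ethanol and dissolve in TE without vortexing.
3. Digest overnight at 37 °C with restriction enzymes that leave your amplicons intact and separate the intergenic site from neighboring genes. Purify the DNA again.
4. Split each sample. Treat one half with RNase H and incubate the other in the same buffer without enzyme.
5. Dilute about 5 µg of each into 500 µL of 10 mM sodium phosphate pH 7.0, 140 mM NaCl and 0.05% Triton X-100. Keep 2% as input. Add 10 µg of S9.6 to the remainder and rotate overnight at 4 °C.
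6. Collect on protein A/G beads for two hours, then wash three times in the same buffer.
7. Elute for 45 minutes at 55 °C in 50 mM Tris pH 8.0, 10 mM EDTA and 0.5% SDS with proteinase K. Purify the eluates and inputs.
8. Run qPCR at all three sites, estimating percent input as 2 × 2^(Ct_input − Ct_IP).

Count a gene-body signal as hybrid if it stands above the intergenic value and falls sharply after RNase H treatment. Compare the strains using cultures as the replicates. Measure both transcripts too, because losing Hpr1 can reduce transcription. A reproducible, RNase H-sensitive increase supports hybrid accumulation in the mutant.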